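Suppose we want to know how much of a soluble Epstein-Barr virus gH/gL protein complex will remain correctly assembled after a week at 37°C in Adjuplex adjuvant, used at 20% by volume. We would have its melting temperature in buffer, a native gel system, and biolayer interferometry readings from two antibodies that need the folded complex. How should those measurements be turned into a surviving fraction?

An antibody's signal, within the linear range, is proportional to the amount of protein still displaying its site in the liquid tested. Write this as R = k × N, where N is that amount and k is an assay constant. Dividing by the same preparation's adjuvant-free starting signal cancels k, so retention = 100 × R / R₀. Dividing by the second antibody instead would cancel any shared loss.

N depends on the liquid as well as the temperature. BG505 HIV envelope trimer withstands a week in saline at 37°C, but 20% Adjuplex abolishes its detectable apex and receptor-site binding within three days. Should gH/gL be equally sensitive, a buffer-based estimate would be far too high.

Measure R in both buffer and adjuvant at mixing and on days 1, 3 and 7, with native gels. An immediate drop with an unchanged band calls for equal dilution and retesting, since interference could have changed k. If band and signal fade together, start by trying glutaraldehyde cross-linking.

A student asks, "Can I count on that, and what if it doesn't work?"

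It holds BG505 and JRFL envelope trimers stable for a warm week in Adjuplex or ISCOMATRIX adjuvant, but it is unproven for your complex and can reduce antibody binding. Compare treated and untreated protein over the same week. If it fails, test ISCOMATRIX, which partly spares BG505, and adopt only a mixture that retains the band and both sites.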